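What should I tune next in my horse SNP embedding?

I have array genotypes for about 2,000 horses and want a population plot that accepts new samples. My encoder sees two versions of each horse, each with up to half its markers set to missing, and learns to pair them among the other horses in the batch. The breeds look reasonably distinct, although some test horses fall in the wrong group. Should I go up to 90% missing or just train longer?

**Best answer**

I would first start giving it wrong genotypes. The type of noise matters more than the dose, and moving from missing-only noise to allele flipping can cut test errors to something like a quarter. Going to 90% missing is unlikely to achieve that.

Whenever you generate a version, pick r from Uniform(0, 0.99) and select each SNP with probability r. Turn selected 0s and 2s into 1s, and send selected 1s to 0 or 2, fifty-fifty. Do not tell the network which ones changed. Then run your existing missingness step with its own random rate, and one-hot encode four categories. Resist shrinking r to a believable genotyping error rate.

Why would this help? At present every call your model can see is trustworthy, so it may simply memorize each horse's signature. Flips plausibly push it toward broad patterns shared within breeds.

That explanation is conjecture, and the gain is not established for every panel or architecture. Train both ways with a few seeds and label test horses from their three nearest training neighbors. Also reconsider flipping if you later want single-marker effects.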